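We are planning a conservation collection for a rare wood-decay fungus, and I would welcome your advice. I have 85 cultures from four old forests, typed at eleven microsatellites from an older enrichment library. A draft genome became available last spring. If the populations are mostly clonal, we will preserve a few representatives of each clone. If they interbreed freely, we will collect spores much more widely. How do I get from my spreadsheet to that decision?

Start by aligning your primers to the new genome, because eleven markers may represent fewer loci. Overlapping markers pass to offspring together, raising the association index r̄d and potentially steering you toward too narrow a collection. Retain one dependable marker from each nested, overlapping or adjacent set. Only then reassign genotypes, clone-correct, and run poppr's `ia` with 999 permutations within each forest. Confirm the answer using the alternative markers. Do not restrict collecting because of a signal that appears only when overlapping partners are both included.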